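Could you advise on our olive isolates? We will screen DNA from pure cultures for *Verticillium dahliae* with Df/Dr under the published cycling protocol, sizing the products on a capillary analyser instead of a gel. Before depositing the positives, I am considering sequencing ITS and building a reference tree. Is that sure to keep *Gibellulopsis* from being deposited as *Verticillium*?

Yes, given readable sequences, because the tree separates these genera. Without it you could deposit a misnamed culture, since *G. nigrescens* can give the same 490 bp product, and size never proves identity on any instrument. That problem is known from one laboratory, and its cause is unsettled.

Put known *G. nigrescens* DNA in your screen. Amplify each positive isolate with ITS1/ITS4, Sanger-sequence it, align with trusted references, trim to equal length and root the tree on *G. nigrescens* NR_149327. Repeat unusable reads, and deposit under the name the tree supports.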